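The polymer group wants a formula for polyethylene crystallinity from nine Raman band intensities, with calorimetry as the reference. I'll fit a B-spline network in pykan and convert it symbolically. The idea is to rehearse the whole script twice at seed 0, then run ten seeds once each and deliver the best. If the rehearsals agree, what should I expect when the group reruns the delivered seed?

I'd be testing repeatability at one starting point and assuming it at another. When a procedure chooses between rival fits, its stability can depend on how close the contest is, and each starting point sets up different contests.

Every seed here gives different splines to match to elementary functions. Pykan's matching can hold steady at one seed and swing wildly at another, probably through amplified rounding error. For these Raman data that's only a suspicion, but the group could get a much poorer formula from an apparently identical network.

Agreement at seed 0 therefore can't vouch for the delivered conversion. To find out, I'll repeat that seed, the worst and a middling one about six times each, within a session and after restarts. I'll check that the networks reproduce, and score each formula on validation samples against both calorimetry and its network's predictions. I'll save them all as they appear, and deliver the chosen formula itself with its rerun range.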